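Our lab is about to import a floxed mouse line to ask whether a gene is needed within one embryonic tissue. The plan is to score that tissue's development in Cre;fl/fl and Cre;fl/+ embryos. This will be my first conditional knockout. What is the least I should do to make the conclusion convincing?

The natural first move is to inspect the allele map and confirm expression by qPCR. Neither shows that the allele works. There is a floxed Lhx5 line with intronic loxP sites, no cassette and detectable transcript whose homozygous embryos lose a brain nucleus without Cre. Your two groups would make that look like a result of local deletion.

Add a few fl/fl littermates lacking Cre, plus fl/+ or wild-type embryos of the same stage. Score all four groups identically. Stain your tissue for the protein early enough that the structure of interest still exists, since a healthy neighbouring tissue cannot vouch for it.

Where homozygotes lacking Cre prove abnormal, look for a deleted allele passed down by the Cre parent. Finding none means that you should report a compromised floxed allele and ascribe only additional defects to Cre. If there are no additional defects, make no claim about tissue specificity. If those homozygotes instead have normal protein and development, go ahead and assign defects found only in Cre;fl/fl embryos to the recombined lineage.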